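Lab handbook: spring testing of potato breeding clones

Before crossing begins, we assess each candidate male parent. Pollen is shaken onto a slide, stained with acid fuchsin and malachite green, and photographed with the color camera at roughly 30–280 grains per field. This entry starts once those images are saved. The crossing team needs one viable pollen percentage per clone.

1. Examine every clone for small magenta beads beside full grains. These are probably escaped cytoplasm and register in the green channel only, so counting them inflates that clone's score on slide after slide.
2. Threshold red (all grains) and green (cytoplasm) individually, then dilate, fill holes, erode, and watershed, so that each grain forms one object.
3. Measure aborted grains, viable grains, and beads identified by eye, because areas depend on species and optics.
4. **Enter two minimum areas.** For red, go below the smallest aborted grain, to keep the total complete. For green, go just below the smallest viable grain in any clone, to shut out beads. Copying red's value into green lets them through.
5. Accumulate about 1,000 grains to limit sampling noise, and record 100 × green / red.
6. Review outlines and manual counts for each clone, since these steps come from grapevine and need confirming in potato. Score manually if beads rival viable grains in size.
7. Label the result as stain-based, because germination requires its own test.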